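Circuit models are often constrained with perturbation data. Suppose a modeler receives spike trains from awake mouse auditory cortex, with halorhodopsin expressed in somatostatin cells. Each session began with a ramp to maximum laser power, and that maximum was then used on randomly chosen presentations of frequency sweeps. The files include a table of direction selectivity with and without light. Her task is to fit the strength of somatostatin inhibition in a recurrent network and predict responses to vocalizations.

Before fitting, she must establish that the cortex kept its original state through the ramp. Inhibition stabilizes recurrent excitation, and removing too much can eliminate sound responses and leave activity irreversibly bursty. Somatostatin cells would then have little normal recurrent activity to restrain, and the fit could assign them too little weight. Randomizing trials does not help, because both conditions inherit the change.

The evidence for this is thin and laboratories disagree. Nor does high power necessarily mean strong silencing. She should therefore compare light-off firing rates, burstiness, and evoked responses before the ramp, after it, and at the session's end.

Stable sessions can be fitted. Persistently shifted sessions should not constrain a model of normal cortex, and a null effect with no pre-ramp baseline remains unresolved.

Replacement data should preferably come from unexposed mice. Record spontaneous and evoked activity first, then raise brief pulses from dim and stop at the first clear increase in spontaneous firing. Accept 100 × (on − off)/off of about 25–100%, hold that intensity, and repeat the state checks before fitting.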